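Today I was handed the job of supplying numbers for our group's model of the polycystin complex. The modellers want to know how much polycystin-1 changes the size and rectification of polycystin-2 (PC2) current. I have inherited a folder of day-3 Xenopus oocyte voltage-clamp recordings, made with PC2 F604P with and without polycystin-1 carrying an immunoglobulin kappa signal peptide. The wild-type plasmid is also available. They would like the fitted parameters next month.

The model describes normal PC2, so fitting this folder could give me the wrong signs. This polycystin-1 construct roughly doubles wild-type current and weakens outward rectification, but with F604P it cuts inward current and strengthens rectification. I need wild-type recordings, and those take a week, since even 90 ng of mRNA leaves the channel undetectable at three to five days.

1. I will inject 90 ng per oocyte, as 50 nL at 1.8 µg/µL, and match that PC2 dose in the polycystin-1 group. Any F604P comparison gets 30 ng, because doubling that can kill most cells.
2. I will culture plenty of spares and water controls. ND96 with antibiotic at 16–18 °C is conventional, though unvalidated here. The schedule comes from one laboratory, which shook its oocytes continuously.
3. I will book day 7. My first batch will cover 30, 60, 90 and 120 ng, with a day-5 sample, so I can pick healthy cells that clearly exceed age-matched controls.
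4. I will use buffered 100 mM NaCl, omitting calcium because it reduces the current. From −50 mV, I will apply 400 ms steps from −100 to +100 mV in 20 mV increments and measure at each step's end.
5. My strongest identity check is dominant-negative D643K, which should suppress the current at a 1:1 mRNA ratio and leave background unchanged alone.
6. Scaled control and PC2 curves should diverge above about +25 mV, and 100 mM KCl should enlarge inward current and straighten the curve.
7. I expect permeability to run K⁺ > Na⁺ > Ca²⁺ > NMDG⁺. For equimolar monovalent swaps, reversal potentials give P_X/P_Na = exp[F(E_X − E_Na)/RT]. Adding 10 µM T16A(inh)-A01 will partly block calcium-activated chloride current.
8. I will stain an extracellular tag in unpermeabilized cells to confirm surface expression.

Then I can fit, warning the modellers that overexpression does not establish behaviour in cilia or endoplasmic reticulum.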